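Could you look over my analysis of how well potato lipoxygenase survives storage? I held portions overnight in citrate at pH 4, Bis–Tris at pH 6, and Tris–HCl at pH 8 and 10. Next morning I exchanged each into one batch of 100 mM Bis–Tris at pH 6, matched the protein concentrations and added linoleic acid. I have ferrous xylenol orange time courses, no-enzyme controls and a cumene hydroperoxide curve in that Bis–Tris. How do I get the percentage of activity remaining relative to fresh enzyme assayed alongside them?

Your one curve is enough. Separate calibrations become necessary when samples enter the color reagent in different buffers or at different pH values, since those change the signal per unit of hydroperoxide despite the excess acid. Your exchange step removed the storage buffers, so every reaction makes the same product in the same solution as your standards.

Subtract the no-enzyme absorbance from each reading within the linear range and divide by your standard slope. Fit the initial rates, divide each by the fresh enzyme's rate, and multiply by 100.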